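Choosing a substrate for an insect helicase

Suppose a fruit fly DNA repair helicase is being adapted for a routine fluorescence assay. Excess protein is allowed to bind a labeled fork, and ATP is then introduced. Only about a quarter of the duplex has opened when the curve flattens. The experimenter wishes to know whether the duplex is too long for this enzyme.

A plateau alone cannot establish that limit, because the order of addition may change the yield by a factor of about two, even for pure monomer. Before redesigning the fork, prepare parallel reactions of identical final composition. Give one enzyme sample five minutes with ATP and magnesium, then add DNA. Give the other five minutes with DNA, then add ATP. Greater unwinding in the first shows that the original procedure underestimated the enzyme. Because few data exist on how general this behavior is, test each new helicase and record the order beside its yield.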